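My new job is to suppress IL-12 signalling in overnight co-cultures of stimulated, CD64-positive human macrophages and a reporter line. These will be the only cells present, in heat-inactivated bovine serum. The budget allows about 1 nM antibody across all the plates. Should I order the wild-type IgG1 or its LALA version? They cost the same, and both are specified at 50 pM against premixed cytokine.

An active Fc usually raises fears of NK-cell or complement killing, but these wells have neither NK cells nor active complement.

I'm less comfortable carrying a premixed potency into wells where the target keeps being made beside its receptors. Catching it in transit is probably harder, unless the blocker is parked on the secreting cell. LALA can't attach to my macrophages, so my apparent twentyfold excess might really be twofold, leaving substantial signalling in supposedly blocked wells.

For IL-23 from THP-1 cells, silencing leaves the co-culture IC50 about ten times the soluble value, whereas wild type stays about level. I can only suspect that IL-12 follows suit, but it favours the wild type, without justifying any cut in dose. I'll first titrate samples of both threefold from 100 nM, premixed and in co-culture, and check IL-12 transcripts for altered production. If 1 nM wild type gives near-complete inhibition with production unchanged, I'll order it.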